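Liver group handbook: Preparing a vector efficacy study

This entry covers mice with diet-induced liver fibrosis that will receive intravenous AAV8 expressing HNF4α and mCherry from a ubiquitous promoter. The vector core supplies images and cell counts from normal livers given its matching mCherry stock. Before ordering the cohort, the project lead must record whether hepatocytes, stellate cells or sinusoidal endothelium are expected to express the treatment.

The core's counts involve neither HNF4α nor fibrosis, and either could change which cells light up.

1. Pilot the HNF4α construct in fibrotic mice under the final dosing conditions, because sharing a capsid and promoter does not guarantee the same expression pattern.
2. Include fibrotic and normal mCherry-only mice, because cargo effects are poorly charted and need separating from disease effects.
3. Stain for mCherry, cargo and cell markers early and at the endpoint, because expression can be transient.
4. Record the HNF4α pilot's cell distribution, because only that group represents the treatment.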